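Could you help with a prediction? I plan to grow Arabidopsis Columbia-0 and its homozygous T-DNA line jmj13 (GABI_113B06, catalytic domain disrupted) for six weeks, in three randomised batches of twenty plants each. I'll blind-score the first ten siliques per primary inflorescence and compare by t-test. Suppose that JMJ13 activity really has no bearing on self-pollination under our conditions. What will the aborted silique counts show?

Siliques elongate after successful fertilisation, so if JMJ13 has no bearing on selfing, losing its activity should not increase their failure. A T-DNA line can carry a chromosomal rearrangement, but a balanced translocation mainly reduces fertility in heterozygotes, and your line is homozygous. The earliest flowers often set poorly even in Columbia-0, but you score the same positions in both genotypes, and randomisation and blinding protect the comparison.

Expect similarly low counts in both, roughly zero to two aborted siliques out of ten per plant, mostly at the lowest positions. The batches should show no consistent genotype difference, and the t-test will most likely be non-significant.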